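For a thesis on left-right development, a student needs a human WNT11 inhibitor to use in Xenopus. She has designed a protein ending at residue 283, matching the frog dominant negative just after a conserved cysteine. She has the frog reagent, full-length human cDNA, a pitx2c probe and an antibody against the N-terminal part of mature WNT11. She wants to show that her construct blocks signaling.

**1. Why might her design disappoint, and what should she build?**

Endpoints do not necessarily transfer between orthologs. Human WNT11 ending at 283 accumulates poorly, while ending at 271 improves abundance and inhibition despite removing the cysteine. Equivalent shortening weakens frog Wnt11b, so shorter is not always better. She should build 283, 271 and affordable neighbors together, all without extra terminal residues.

**2. How should she pick among them?**

She should inject siblings dorsally with equal mRNA doses, including both reference constructs. On a blot, she should normalize each human band to its loading control and compare it with full-length WNT11. She should then classify pitx2c as left, right, bilateral or absent. Good accumulation with increased absence identifies a promising inhibitor. Bilateral expression suggests overactivation, and malformation alone fits either.

**3. What remains to be established?**

Few endpoints have been examined, so 271 may not be optimal. She should confirm reduced organizer nodal1 after plasmid injection, attempt wild-type rescue, and size later experiments from her chosen construct's pilot rates.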